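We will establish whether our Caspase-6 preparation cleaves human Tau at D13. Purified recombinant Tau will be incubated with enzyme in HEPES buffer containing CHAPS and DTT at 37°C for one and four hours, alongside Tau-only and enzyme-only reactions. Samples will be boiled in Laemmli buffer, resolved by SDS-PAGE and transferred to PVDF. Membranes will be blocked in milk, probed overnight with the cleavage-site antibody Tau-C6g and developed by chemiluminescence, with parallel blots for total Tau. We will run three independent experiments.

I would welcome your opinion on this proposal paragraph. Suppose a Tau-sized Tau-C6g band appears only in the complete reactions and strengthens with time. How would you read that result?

My first question is whether a cleavage product could still look Tau-sized. Cutting after D13 removes thirteen residues, roughly 1.5 kDa, from a protein that runs at roughly 45 to 65 kDa depending on isoform. The large fragment should therefore migrate close to intact Tau, while the short peptide would be lost. A nearly unchanged total Tau blot would be compatible with cleavage, which makes a cleavage-site antibody a sensible readout.

That similar size makes me wonder whether Tau-C6g could simply be binding intact protein. However, the Tau-only reaction contains the same substrate and gives no band, and the total Tau blots would expose a large loading difference. The blank enzyme-only lane likewise argues against recognition of something in the caspase preparation, and the mature caspase subunits are much smaller anyway. Strengthening between one and four hours fits an epitope being created during incubation.

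Caspase-6 can also cut near Tau's C-terminus, including at D402, so size alone cannot identify the site. That assignment rests on the antibody recognizing the terminus exposed by D13 cleavage, and cuts elsewhere would expose different sequences. They might add lower bands without undermining this one. A contaminating protease is conceivable, but cutting after aspartate is characteristic of caspases, and the stated question concerns what your preparation does. HEPES, CHAPS and DTT suit the enzyme, and boiling should preserve a short linear epitope.

I would read the result as good evidence that your Caspase-6 preparation cleaves recombinant Tau at D13 under these conditions, although it would not reveal what fraction is cut or whether this happens in cells. I am fairly confident that the risk of a misleading band is low with these controls, and I would go ahead as written.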